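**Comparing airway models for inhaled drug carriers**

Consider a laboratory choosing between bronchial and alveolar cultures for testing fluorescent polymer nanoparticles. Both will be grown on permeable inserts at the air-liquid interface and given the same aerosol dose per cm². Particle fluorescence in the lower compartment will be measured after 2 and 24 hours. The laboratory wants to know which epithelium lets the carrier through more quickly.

Each basal reading results from two journeys. A particle first moves through the liquid covering the cells, and then crosses the monolayer. Matching dose per area does not standardize the first journey, because a deeper layer dilutes the particles and leaves them farther to travel.

Depth can vary greatly. Under their respective protocols, MLE-12 cultures hold about 70 µm and A549 less than 10 µm. MLE-12 passes much less 18 nm gold at two hours but catches up within a day at 100 ng/cm². Depth is thought to be responsible, although slower uptake would give the same pattern. Polymer particles and other cultures may behave differently, so the effect must be tested in each system.

Begin just before exposure by pipetting the surface liquid from about ten spare inserts of each type. Divide volume by area and convert at 10 µm per µL/cm². Below about 10 µm, this gives only an upper bound. Remember that nebulizing adds liquid too, sometimes around 14 µm.

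Next, locate the particles at both time points. Rinse the surface twice with PBS, using 300 µL each time for a 0.9 cm² insert, and collect cells and basal medium separately. Compare their sum with the deposit in empty wells. Roughly 75–80% is the benchmark for gold, and recovery of a fluorescent carrier needs its own check. Particles remaining on top may have arrived slowly or been taken up slowly, and these fractions cannot tell which.

The decisive step is to change depth while keeping the cells the same. If the measured depths differ, top up the shallower model to match, and compare its two-hour transport with that of untouched cultures.

Where depths already match, or topping up has no effect, investigate the cells, secretions and insert coatings. Where topping up produces a lag, try equal depths. That correction is not assured, so verify that the gap closes before using it to choose a model.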